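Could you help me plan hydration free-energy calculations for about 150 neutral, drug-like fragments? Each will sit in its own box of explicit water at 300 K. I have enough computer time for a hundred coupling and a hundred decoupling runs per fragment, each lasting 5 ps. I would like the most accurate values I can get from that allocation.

Each work value comes from driving water faster than it can relax. Linear coupling nearly always dissipates more than enveloping distribution sampling (EDS) with negative smoothness, although their accuracy converges by 10 ps.

Sample both end states for the means μ and standard deviations σ of U_B−U_A. Choose s = −10kT/(|μ_A−μ_B|+2σ_A+2σ_B) and the moving offset E = (1−λ)μ_A+λμ_B. With soft cores still enabled, switch using

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Afterward, undo the shift by adding E(1) to the A-to-B free energy. At 5 ps, spend your allocation on EDS.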